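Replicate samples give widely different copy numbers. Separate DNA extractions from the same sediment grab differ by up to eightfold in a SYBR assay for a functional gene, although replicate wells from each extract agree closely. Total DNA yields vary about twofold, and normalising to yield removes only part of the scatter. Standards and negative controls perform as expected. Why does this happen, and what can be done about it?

The likeliest cause is patchy distribution of the target within the grab. Agreement between wells places the variation before the PCR, in the subsample or its extract.

- Functional groups cluster around organic particles and redox boundaries, so small subsamples differ even at similar DNA yields. Homogenise 10 to 20 g from a defined depth before subsampling, and report copies per gram dry weight.
- Humic inhibitors carry over unevenly and affect all wells from an extract equally. Dilute the DNA, add BSA at about 0.4 µg/µL, or use a further cleanup.
- Lysis and recovery vary, although twofold yield differences suggest this is only a contributor. Standardise sediment mass and bead beating, and avoid overloading tubes.

To separate these, first run the existing extracts neat and at 1:10. A shift clearly below 3.3 cycles indicates inhibition. Check the sample melt curves too, since nonspecific products can inflate SYBR counts despite clean controls. Then measure 16S rRNA genes at an uninhibited dilution. A steady ratio of target to 16S points to biomass or recovery differences, while a variable ratio suggests patchiness of the target.

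If scatter persists after homogenising, extract 5 to 10 g with a large-format kit or pool three extractions per grab, keeping independent grabs as the replicates.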